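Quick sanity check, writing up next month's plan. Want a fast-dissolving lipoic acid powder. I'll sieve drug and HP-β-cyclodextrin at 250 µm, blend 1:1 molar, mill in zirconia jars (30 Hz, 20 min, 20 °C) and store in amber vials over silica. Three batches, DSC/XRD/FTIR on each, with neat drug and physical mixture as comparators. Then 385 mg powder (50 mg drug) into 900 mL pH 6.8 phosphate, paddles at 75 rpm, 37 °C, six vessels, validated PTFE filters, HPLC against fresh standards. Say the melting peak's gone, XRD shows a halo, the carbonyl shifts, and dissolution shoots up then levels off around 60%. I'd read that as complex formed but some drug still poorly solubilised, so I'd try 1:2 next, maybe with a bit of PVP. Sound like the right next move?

Start with the concentration in the vessel. Fifty milligrams in 900 mL is about 0.056 mg/mL. Lipoic acid has a pKa near 4.7, so it is roughly 99% ionised at pH 6.8, and even the neutral acid dissolves at several times that concentration. Uncomplexed drug might dissolve more slowly, but it should not stall at 60%. Your neat drug and physical mixture should eventually approach completion, so a solubility limit is a poor explanation.

Filter loss is unlikely with validated filters, fresh standards cover calibration drift, and amber vials limit light damage during storage. Your 385 mg is also about right for a 1:1 blend. However, that dose assumes all the lipoic acid survives milling, and nothing in the plan measures this.

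Lipoic acid has a strained disulfide ring that readily opens and polymerises with heat or mechanical stress, and it melts at only about 60 °C. A nominal 20 °C does not rule out much hotter impact sites at 30 Hz. The resulting polymer would lack the drug's melting peak, give a halo, and could shift the carbonyl band as hydrogen bonding changes. You could therefore see all three signs without any inclusion complex, particularly as the cyclodextrin is already amorphous. Poorly soluble polymer would be filtered out or missed at the monomer's HPLC peak, giving exactly that fast rise and low plateau. Neither unmilled comparator tests this.

I would hold off on 1:2 and PVP. I'm confident that solubility would not explain the plateau, and I consider polymerisation the leading risk, though unproven. First, assay intact lipoic acid in the milled powder against the physical mixture, using an organic extraction without heat or reducing agent, since either could break down polymer. Recovery near 60% would mean that the surviving drug already dissolves completely, whereas full recovery would point to the dissolution test. Second, if recovery is low, switch to short, chilled milling bursts and repeat that assay before changing the formulation.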